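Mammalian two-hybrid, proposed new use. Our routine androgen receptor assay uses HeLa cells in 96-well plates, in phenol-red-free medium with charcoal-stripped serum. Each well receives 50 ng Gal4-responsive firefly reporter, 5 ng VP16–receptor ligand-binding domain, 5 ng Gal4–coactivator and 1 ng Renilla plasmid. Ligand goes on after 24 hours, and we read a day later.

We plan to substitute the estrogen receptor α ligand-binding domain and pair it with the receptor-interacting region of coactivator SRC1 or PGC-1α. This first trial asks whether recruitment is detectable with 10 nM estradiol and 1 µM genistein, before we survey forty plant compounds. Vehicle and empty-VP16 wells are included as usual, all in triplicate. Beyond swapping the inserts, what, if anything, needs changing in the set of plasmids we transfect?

I'll start with whether the estrogen receptor needs anything the androgen receptor didn't. Its ligand-binding domain homodimerizes and binds coactivator LXXLL motifs directly, so there is no partner receptor to supply. Gal4 still does the DNA binding, so the reporter remains suitable, and HeLa has essentially no endogenous ERα to compete.

Could ligand run short? Assuming 100 µL per well, 10 nM estradiol is 1 pmol, or 6 × 10¹¹ molecules. Even 20,000 cells with a million receptors each would bind only about 3% of that, and the concentration is well above the dissociation constant. Genistein binds perhaps a hundred to a thousand times more weakly, but 1 µM should still give substantial occupancy, below the tens of micromolar where broad kinase inhibition becomes a concern. Neither ligand gives me a reason to alter the 5 ng of receptor plasmid.

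Background is a more serious possibility. PGC-1α's main receptor-binding motif lies beside its strong N-terminal activation domain, so depending on the fragment boundaries, its Gal4 fusion could activate the reporter alone and compress the fold response. Should I reverse the fusions? That would put the receptor's own ligand-dependent activation function on the DNA, where estradiol would give a signal through endogenous coactivators. Such background would mimic the recruitment I want to detect. In the present orientation, bait activity should be independent of ligand, and the empty-VP16 wells will measure it. Estradiol will then show whether there is usable range above it, which is the purpose of this trial.

Genistein might also stabilize firefly luciferase or shift Renilla expression. Those effects wouldn't require the receptor, so they would appear in the empty-VP16 wells given the same ligand. Squelching by VP16 has no obvious reason to worsen, since its plasmid dose and the 61 ng total are those of the working assay.

Nothing needs changing beyond the inserts. I'll transfect 50 ng reporter, 5 ng VP16–ERα ligand-binding domain, 5 ng Gal4–SRC1 or Gal4–PGC-1α and 1 ng Renilla, with the planned controls.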